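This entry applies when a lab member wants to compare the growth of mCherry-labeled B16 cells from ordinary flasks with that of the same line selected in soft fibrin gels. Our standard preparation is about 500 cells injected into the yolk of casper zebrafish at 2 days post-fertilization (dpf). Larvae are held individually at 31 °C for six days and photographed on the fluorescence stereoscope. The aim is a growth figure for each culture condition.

Establish the shape of the curve before choosing a day for the comparison. First and last photographs alone can make a graft that grew and collapsed look like one that never grew.

1. **Calibrate the signal.** Calculate burden as B = projected area × mean intensity, adding primary and secondary sites together. Inject known cell numbers to confirm proportionality, since every later ratio relies on it.

2. **Pilot two sites.** Test yolk and perivitelline injections with matched cells and temperature. Yolk burden may climb, hold level, or fall even for cells that flourish elsewhere. Outcomes are inconsistent across labs, so check them here.

3. **Photograph every day.** Plot 100 × B(t)/B(0), labeled with both dpf and days after injection. As a guide from this one model, expect about 170% on day 3 for flask cultures and 250% for fibrin-selected tumor-repopulating cells. Be ready for both to drop sharply by the next session, between 5 and 6 dpf.

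4. **Let the pilot set the summary.** If it shows a peak, fix that day for the main experiment. Report B(peak)/B(0) as net growth and B(final)/B(peak) as persistence, because one fitted rate would blend the two. If there is no peak, report B(final)/B(0).

5. **Follow up any drop.** Compare vehicle with dexamethasone at a dose tolerated in the pilot. The steroid prevents the B16 drop, pointing toward host rejection. Do not call this T-cell rejection, as the drug has broad effects and adaptive immunity takes weeks to mature. If rescue fails, examine drug effectiveness, larval health, and reporter loss.

6. **Score spread on its own.** Count distant foci, since survivors can disseminate while total burden falls. To assess vessel exit before substantial division, inject into the pericardial cavity and measure extravasated area over total tumor area in the tail at 12 hours.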